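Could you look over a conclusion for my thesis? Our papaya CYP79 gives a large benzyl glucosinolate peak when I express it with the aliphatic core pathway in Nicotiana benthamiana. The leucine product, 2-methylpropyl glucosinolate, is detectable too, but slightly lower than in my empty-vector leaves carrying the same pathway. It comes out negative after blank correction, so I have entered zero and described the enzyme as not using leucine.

Restore the measured value and leave leucine open. A busy CYP79 may shut down the leaf's own contribution, so even a peak below your blank could come wholly from the papaya enzyme.

The evidence for this is limited, so test it directly. Infiltrate your candidate, empty vector and the phenylalanine-specific CYP79A2 side by side, holding pathway genes and doses constant. Show all three without correction, giving detection limits. If comparably active CYP79A2 eliminates the peak and yours keeps it, weak leucine use is plausible. Restrict your conclusion to the core pathway you tested.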